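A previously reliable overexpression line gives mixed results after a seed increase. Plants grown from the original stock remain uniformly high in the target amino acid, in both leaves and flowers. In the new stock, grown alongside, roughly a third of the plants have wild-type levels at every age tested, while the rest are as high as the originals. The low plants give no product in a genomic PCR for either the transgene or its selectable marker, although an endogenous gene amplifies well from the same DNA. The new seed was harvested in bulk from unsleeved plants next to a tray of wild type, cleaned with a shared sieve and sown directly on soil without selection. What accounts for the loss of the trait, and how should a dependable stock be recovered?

The new stock is almost certainly contaminated with wild-type seed, from the neighboring tray or the shared sieve. The low plants lack both transgene and marker, which rules out silencing, and sowing without selection let them through.

The only other cause worth considering is a hemizygous parent, which would give a quarter null offspring. That is unlikely if the original stock is uniformly high without selection. Stray pollen cannot explain the nulls either, because a homozygous mother passes the transgene to every seed.

I would rebuild from the original stock as follows:

- Grow eight to ten plants, and confirm each by PCR and by amino acid level in leaves and flowers.

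- Sleeve them at bolting and keep them away from wild type.

- Harvest each into its own labeled bag, and clean the seed over fresh paper with a washed, dried and inspected sieve.

- Plate about 100 seeds per plant on selection, with wild-type and original seed as controls. Keep families that are fully resistant, and reject any segregating about 3:1.

- Confirm the trait in about a dozen unselected progeny per family, then keep a dry, cool master stock separate from the working seed. Make future increases from that master.

If original seed is scarce, put high, PCR-positive plants from the new stock through the same progeny test. Selection alone is not enough, since any plants sired by the wild-type neighbors will be resistant but will segregate in the next generation. If the marker scores poorly, genotype about twenty unselected offspring per parent and require all to be positive.

Retire the mixed bulk, and check any other lines cleaned with that sieve. Experiments already under way can usually be saved by genotyping each plant, but pooled measurements from the new stock should be repeated because the wild-type plants will have diluted the effect.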